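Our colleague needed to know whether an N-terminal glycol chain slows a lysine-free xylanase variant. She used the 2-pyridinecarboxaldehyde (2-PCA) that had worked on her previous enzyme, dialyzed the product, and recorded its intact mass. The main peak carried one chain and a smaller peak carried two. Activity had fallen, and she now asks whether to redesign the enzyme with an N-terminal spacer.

The redesign is premature because the chain has not been located. Two chains surviving dialysis point to another attachment site, which singly modified molecules may also use. Such 2-PCA adducts are sparsely documented, but neither removing lysines nor success on another enzyme excludes them. She should screen different 2-PCAs, a triazolecarbaldehyde and an oxazoline on this xylanase, dialyze, and map promising products by digestion and tandem mass spectrometry. After checking retention under assay conditions without free reagent, she can remeasure activity on a verified N-terminal conjugate and decide about the spacer.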